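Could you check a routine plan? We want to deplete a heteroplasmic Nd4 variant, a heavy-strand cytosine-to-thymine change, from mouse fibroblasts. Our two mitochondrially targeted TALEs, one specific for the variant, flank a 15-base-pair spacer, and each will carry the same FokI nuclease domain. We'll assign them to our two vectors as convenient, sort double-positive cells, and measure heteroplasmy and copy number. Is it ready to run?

Your design builds an enzyme between two DNA-binding proteins, and in such designs it can matter which piece goes on which side. That requires unlike pieces, so that exchanging them gives a different assembly, probably facing the helix differently.

A G1333-split base editor meets that condition. It edits a central cytosine best with the C-terminal half on the TALE recognizing the opposite strand, and the N-terminal half on the TALE recognizing the cytosine's own strand. Casual assignment can make a good site look poor.

Your TALEs carry identical domains, however, so exchanging them gives you the same two proteins. There is no reciprocal orientation to test. Assign the vectors as convenient, sort the double-positive cells, and take your measurements as planned.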